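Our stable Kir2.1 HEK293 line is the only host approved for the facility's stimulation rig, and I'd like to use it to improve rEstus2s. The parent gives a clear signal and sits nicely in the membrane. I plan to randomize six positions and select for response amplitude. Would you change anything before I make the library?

I would build it on rEstus2s-A79W. Kir2.1 weakens these sensors independently of ion flow and moves their midpoints toward positive voltages. One substitution can greatly change that penalty, so you could end up selecting for tolerance of your host. A79W nearly removes the loss, at a slight cost in speed.

New mutations might undo the protection. Before committing, patch the new parent and several variants in your line and in channel-free cells, stepping from −120 to +80 mV. Go ahead if response sizes, midpoints and rank order agree between hosts.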